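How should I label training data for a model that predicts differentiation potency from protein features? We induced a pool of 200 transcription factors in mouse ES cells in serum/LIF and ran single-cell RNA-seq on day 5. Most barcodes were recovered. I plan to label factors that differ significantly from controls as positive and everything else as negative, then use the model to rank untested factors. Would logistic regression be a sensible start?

It would, but repair the labels first, because your negatives may include your most potent factors. Such factors change the transcriptome within 12–24 hours, even with LIF present. Their cells then proliferate poorly and die more often while undifferentiated neighbors expand. Falling behind by one doubling per day leaves about 3% of the original relative representation on day 5. A barcode can still be detected with far too few cells to reach significance, so your model could end up learning which factors cells tolerate.

Repeat the induction and harvest at about 24 hours. Remove the library's own genes and calculate roughly 50 principal components. Score cells as (d − mean)/SD, where d is distance from the control centroid and the mean and SD come from control distances. Label factors positive when a Mann–Whitney comparison with controls gives adjusted P < 0.01.

Keep those positives even if they vanish later, and record late-only hits separately. Until then, label sparsely represented factors as unknown. This timing has narrow experimental support, so induce several depleted factors individually and follow markers, counts, and death.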